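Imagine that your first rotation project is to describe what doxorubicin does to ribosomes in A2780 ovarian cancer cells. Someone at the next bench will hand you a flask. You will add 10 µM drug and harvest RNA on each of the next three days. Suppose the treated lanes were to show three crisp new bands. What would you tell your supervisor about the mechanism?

The crispness is what should catch your eye. Clean A2780 cells answer doxorubicin with a smear of rRNA fragments. A few sharp bands are what you get when they harbour Mycoplasma, so announcing a site-specific nuclease could mean building your project on an infection. Go back to the very culture that gave you the RNA and run a Mycoplasma PCR, including positive and negative controls. If it comes back negative, your bands deserve a cleavage study. If it comes back positive, get never-infected cells, redo the three days, and present that result.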